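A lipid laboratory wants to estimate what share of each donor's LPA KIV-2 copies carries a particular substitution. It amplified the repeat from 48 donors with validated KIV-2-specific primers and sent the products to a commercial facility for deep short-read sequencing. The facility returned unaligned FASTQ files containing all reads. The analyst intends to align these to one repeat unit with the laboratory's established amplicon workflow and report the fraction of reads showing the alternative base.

The estimator follows from how reads reach the pileup. Suppose k of a donor's N copies carry the substitution, and each copy yields about d reads at that position. Let a and b be the retained proportions of variant and ordinary reads. Add m foreign reads, of which v show the alternative base. Ignoring sequencing error, the expected fraction is

f = (akd + v) / [akd + b(N − k)d + m].

When reads are extracted from a genome alignment, that alignment influences a, b, m, and v by dividing reads between KIV-2 and similar kringles. Realigning the selection cannot undo this, so alignments from an unvalidated pipeline call for remapping all reads first.

Here, however, the files are unaligned and complete. No upstream aligner selected anything, and the specific primers make m and v negligible. With even amplification and alignment, a equals b, leaving f = k/N.

The analyst should proceed as intended: align to one unit, apply the usual quality filters, and divide alternative reads by total depth. Whole-genome remapping is unnecessary. The fraction will not reveal which copies carry the substitution.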